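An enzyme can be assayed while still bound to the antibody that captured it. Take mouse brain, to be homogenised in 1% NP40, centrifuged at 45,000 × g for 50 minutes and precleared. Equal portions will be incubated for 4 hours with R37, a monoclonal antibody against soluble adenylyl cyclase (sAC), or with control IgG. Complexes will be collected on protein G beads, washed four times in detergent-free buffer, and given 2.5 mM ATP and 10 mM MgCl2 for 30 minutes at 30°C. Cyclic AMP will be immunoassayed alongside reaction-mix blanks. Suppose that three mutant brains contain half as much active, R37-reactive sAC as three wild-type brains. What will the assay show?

I start with the enzyme in the homogenate. Soluble sAC should survive the spin, and any fraction lost to the pellet or washes should be similar in both genotypes. Could saturated R37 capture equal amounts from both? That would need sAC to rival micrograms of antibody, and brain contains very little.

NP40 also releases transmembrane cyclases, so I wonder whether they could reach the beads. They would need to rival the captured sAC activity to compress the ratio much. Preclearing and four washes should leave little, there is no forskolin or added G-protein activator, and nonspecific carryover also appears with control IgG, so I can subtract it.

Next I follow the ATP. With magnesium and no bicarbonate, sAC works well below its maximum, but the rate remains proportional to enzyme, and so little enzyme will hardly deplete 2.5 mM substrate. The cyclic AMP should persist because phosphodiesterases have largely been washed away, while the blanks account for signal from the reaction mix.

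I expect modest cyclic AMP production above the IgG background in both genotypes, with the mutants giving about half the wild-type value after that background is subtracted. The uncorrected ratio will be somewhat above one half.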